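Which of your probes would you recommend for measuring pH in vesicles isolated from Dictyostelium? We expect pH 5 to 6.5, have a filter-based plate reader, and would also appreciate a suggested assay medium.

I would use FITC-dextran (about 70 kDa), loaded by feeding before you break the cells. Its pKa of about 6.4 suits most of your range, although sensitivity falls near pH 5. If samples cluster there, use Oregon Green 488 dextran (pKa about 4.7) or a mixture. Both report only on endocytic vesicles.

1. Feed cells 2 mg/ml dextran in HL5 for one to two hours at 22 °C, wash cold, lyse, and pellet the vesicles away from free dye.
2. For isolation and assay, try 20 mM HEPES-Tris at pH 7.3, 210 mM sucrose, 6 mM K2SO4, 6 mM NaCl, 1 mM MgCl2 and 1 mM fresh DTT. Monovalent salt above roughly 25 mM can clump these vesicles and dissipate their acidity. This varies between labs, so check pH and clumping before using more. For the assay, add 10 mg/ml BSA, plus 1 mM ATP to sustain acidification, since isolated vesicles gradually lose their gradient.
3. Read in black plates, exciting at 485 and about 440 nm, with emission at 520 to 535 nm. Subtract unlabelled vesicle blanks before taking the ratio. If you lack a 440 nm filter, co-load TRITC-dextran and use the green/red ratio.
4. Calibrate with labelled vesicles in MES or MOPS buffers from pH 4.5 to 7.0, containing 120 mM KCl and 10 µM nigericin to collapse the gradient, at the same gain.

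Include wells with 1 µM concanamycin A to confirm pump dependence. Leaked dye biases readings towards neutral, so check a supernatant and, if necessary, quench it with anti-fluorescein antibody.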